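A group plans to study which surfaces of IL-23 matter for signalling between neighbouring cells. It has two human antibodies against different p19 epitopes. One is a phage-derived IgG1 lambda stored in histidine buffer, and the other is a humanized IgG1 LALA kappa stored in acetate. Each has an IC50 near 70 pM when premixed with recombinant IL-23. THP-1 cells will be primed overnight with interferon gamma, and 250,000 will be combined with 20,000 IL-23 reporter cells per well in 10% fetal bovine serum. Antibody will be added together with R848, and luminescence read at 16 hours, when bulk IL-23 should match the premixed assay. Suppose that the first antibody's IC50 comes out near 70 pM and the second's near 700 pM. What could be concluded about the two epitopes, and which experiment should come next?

The tempting reading is that the first epitope matters more for signalling between neighbouring cells. That requires the antibodies to be otherwise equivalent in coculture, which their agreement in a premixed assay without THP-1 cells does not establish.

Histidine and acetate are diluted to insignificance at picomolar antibody concentrations. Light chain class and discovery route offer no direct mechanism for a tenfold shift. Matched bulk IL-23 argues against simple ligand excess, although concentrations near secreting cells could be higher.

Binding differences are harder to dismiss. Premixing can conceal a slow association rate that matters when antibody and receptor compete for fresh cytokine, and native IL-23 could present an epitope differently. Neither would show that a surface has a special signalling role.

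The Fc regions, however, are already known to differ. Interferon gamma raises CD64 on THP-1 cells, and CD64 binds monomeric human IgG1 tightly, whereas LALA greatly weakens that binding. Fetal bovine serum supplies little competing IgG. The first antibody could therefore coat the producing cells and intercept IL-23 at its source, while the second remains in solution. Fc engagement might also alter IL-23 output. Simple depletion by CD64 would weaken the first antibody, which is the wrong direction.

Nor does the unchanged 70 pM value exclude an Fc effect. Locally delivered IL-23 might be tenfold harder for both antibodies to neutralize, with anchoring compensating for only one.

Nothing can yet be concluded about the relative importance of the epitopes. The next experiment should repeat the coculture with each antibody's variable regions on both wild-type and LALA IgG1, checking that all four retain their premixed potency. The expectation, held with moderate confidence, is that potency will follow the Fc, with the first antibody weakening as LALA and the second improving as wild type. A gap persisting on matched backbones would implicate the binding sites, though it could still reflect kinetics.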